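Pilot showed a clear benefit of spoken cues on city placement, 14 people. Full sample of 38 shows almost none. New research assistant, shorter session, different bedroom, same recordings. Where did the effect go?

My best bet is that the pilot overestimated the effect. Cueing benefits during sleep average roughly 0.3 standard deviations, while 14 people need an observed effect near 0.6 to reach significance. Even 38 gives you less than 50% power for 0.3 within subjects, so a small real benefit could produce both results. Plot both estimates with confidence intervals and test their difference, keeping pilot participants separate if they are among the 38.

Of the actual changes, I'd suspect the shorter session most. If it cut sleep, people may have had less N3 and fewer cues. If it cut learning or recovery time, memories may have been too weak to reactivate, or people were tested while groggy. Compare presleep error, N3 minutes, cues per city and time from waking to test, and restore whatever slipped.

Next comes the bedroom, because identical recordings can be masked by ventilation or become loud enough to disturb sleep. Measure cue and background levels at the pillow in both rooms. The quickest check in your existing data is the EEG averaged around cue onset. A weak slow wave and spindle response suggests inaudible cues, while frequent alpha or muscle bursts suggest excessive volume.

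The assistant may also start or pause cues differently. Score the sleep blind to outcome, count the cues that fell in stable N2 or N3, and watch one session together. Written start and stop rules usually fix this.

If training was lenient or shortened, cues may have preserved people's own slightly wrong locations, which even baseline-adjusted error can miss. Provided the presleep test gave no feedback, score drift, the distance between each city's presleep and postsleep placements, excluding presleep guesses. With conditions pooled, check that drift is smaller than postsleep error for most people. If so, compare cued and uncued drift in both samples. It may prove no more sensitive, so report it as exploratory alongside accuracy.

If those checks turn up nothing, report the larger sample as your better estimate, and treat any subgroup findings as exploratory. For another run, I'd allow a 90 minute sleep opportunity, match cued and uncued cities on presleep error, play cues about five seconds apart just above steady background noise near 40 dB, and wait 20 to 30 minutes before testing. Plan for about 90 people, or preregister a sequential design so you can stop early.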